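Dear student,

A detector credits your target with whatever else shines in its channel.

People follow crosslinking in gels of silk and tissue matrix by rising fluorescence. But the matrix glows too, and dims when the reagents go in, possibly through oxidation, so crosslinking reads low.

Microscopists can mistake a chloroplast's own green rim for a tagged protein, trusting that chlorophyll emits red. In both cases, light from the material is read as the thing sought. Now to your plan.

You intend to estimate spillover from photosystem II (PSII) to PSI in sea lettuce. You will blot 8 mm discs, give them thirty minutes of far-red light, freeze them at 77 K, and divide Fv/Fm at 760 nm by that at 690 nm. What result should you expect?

Probably an overestimate. Your second emitter is PSII, and unlike the matrix it brightens during the measurement, imitating spillover. In leaves its smooth tail outlasts the PSI band, so detection is purest near 750 nm and worsens beyond. Your alga's best wavelength may differ.

First measure R = Fv/Fm at 690 nm and every 10 nm across the PSI band to 780 nm, together with the Fm spectrum. Detect PSI where R is lowest. Then fit R = γR690 + (1 − γ)RI, where RI belongs to pure PSI and the PSII share is γ = (a + bλ)/Fm. If the fit reproduces your curve, report spillover as (R/R690 − γ)/(1 − γ).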